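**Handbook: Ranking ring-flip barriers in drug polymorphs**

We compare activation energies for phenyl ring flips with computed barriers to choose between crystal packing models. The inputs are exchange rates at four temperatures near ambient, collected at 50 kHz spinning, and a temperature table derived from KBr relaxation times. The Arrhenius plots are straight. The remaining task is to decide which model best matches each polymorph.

1. Measure both ⁷⁹Br T1 and shift (−0.025 ppm/K, drift-corrected, anchored under slow spinning), because their temperatures can differ by about 10 K.

2. Run sealed methanol at identical settings, using T = 409.0 − 36.54Δ − 21.85Δ² (peak separation Δ in ppm, 180–330 K). Even when it matches set points, T1 can inflate spans by half, lowering barriers by roughly a third.

3. Refit on methanol's scale if another span agrees within 1–2 K. Otherwise, carry every scale into the ranking. Reports are mixed, so check each probe.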